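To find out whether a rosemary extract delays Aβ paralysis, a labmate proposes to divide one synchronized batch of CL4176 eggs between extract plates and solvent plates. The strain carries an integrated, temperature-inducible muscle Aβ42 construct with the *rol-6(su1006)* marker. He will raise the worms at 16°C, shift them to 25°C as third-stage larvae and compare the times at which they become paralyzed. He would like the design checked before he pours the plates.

Rollers deserve a second look in this assay when their control carries another marker. On anecdotal evidence, they paralyze later than strains with the same Aβ construct and intestinal GFP, so a Roller test group can appear protected beside a GFP control.

Here, every egg comes from one batch of CL4176. Both groups have the same marker, integrated array and genetic background. Any lag belonging to the strain is present on both sets of plates and cannot create a difference between them. The ordinary procedure is right.

1. Pour extract and control plates with the same final solvent concentration, and seed them from the same bacterial culture. Prepare several plates for each condition.
2. Distribute the synchronized eggs at similar densities, and have someone else code the plates so that scoring is blind.
3. Grow the worms at 16°C. Confirm that both groups reach the third larval stage together, because the stage at induction affects paralysis timing.
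4. Move all plates to 25°C at once, spreading them out so that they warm evenly.
5. Begin scoring before paralysis is expected, and continue about every two hours. Apply one criterion throughout, such as failure to move the body when prodded, and record lost animals as censored.
6. Plot the fraction still moving against time, and compare extract with solvent within each run. Repeat with fresh batches on separate days.

A delay that recurs across runs can be attributed to the extract treatment. How the extract acts, including whether it lowers Aβ levels, would be a follow-up question. He needs neither a new strain nor a comparison of markers to answer the present one, so he should pour the plates and proceed as proposed.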